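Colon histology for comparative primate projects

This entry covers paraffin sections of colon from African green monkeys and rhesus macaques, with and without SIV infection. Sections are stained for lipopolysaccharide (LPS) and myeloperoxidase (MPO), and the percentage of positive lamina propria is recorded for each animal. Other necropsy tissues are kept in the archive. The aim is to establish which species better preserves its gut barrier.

1. Compare infected animals with uninfected animals of their own species, allowing for variation between individuals. Healthy green monkeys carry more colonic LPS and MPO than healthy rhesus, matching some chronically infected rhesus, so raw percentages cannot rank barriers.
2. Stain for claudin-3 and calculate 100 × damaged epithelial length / total length, because heavy staining can lie beneath intact epithelium.
3. Stain axillary lymph nodes for LPS to detect escape from the gut.
4. Report barrier failure when staining exceeds baseline alongside breaks and positive nodes. High, stable staining without either indicates containment.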